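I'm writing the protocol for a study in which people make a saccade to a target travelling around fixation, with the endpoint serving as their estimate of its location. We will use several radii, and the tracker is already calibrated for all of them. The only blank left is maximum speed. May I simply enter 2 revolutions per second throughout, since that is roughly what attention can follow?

No. Saccades land well inside the orbit at much lower rates, so endpoints would misrepresent location. Base your maximum on acceptable gain, meaning saccade amplitude divided by radius. Gain seems to depend mainly on linear speed, and holding it near 0.85 allows about 20°/s. For each radius R in degrees, enter 20/(2πR) rev/s, so an orbit three times wider turns a third as fast. This scaling is not firmly established. Confirm it by measuring gain with stationary targets and speeds either side of each maximum, without rejecting short saccades.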